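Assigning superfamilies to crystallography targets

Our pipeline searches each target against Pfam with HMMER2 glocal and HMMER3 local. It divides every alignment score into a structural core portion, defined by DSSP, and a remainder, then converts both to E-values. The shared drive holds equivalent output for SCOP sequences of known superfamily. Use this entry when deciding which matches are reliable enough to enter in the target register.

1. Link each SCOP superfamily to every corresponding model, and count other matches as negatives. Missing links make correct hits look false.
2. Set aside some superfamilies, so that validation is independent.
3. **Derive a separate threshold for each program.** Sort its reported negatives by core E-value and find the value that passes your chosen fraction. This matters most because HMMER3's rescored negatives generally look more convincing, so one threshold gives unequal error rates.
4. For a 1% rate, start near 1e-6 for HMMER2 and 1e-9 for HMMER3. These values have limited support, so your own curves take precedence.
5. Repeat for the ratio of core to remainder E-value, because small ratios indicate support from the fold.
6. Check sensitivity and errors on the reserved set. Examine strong negatives, which may share real structure.
7. Record counts beside rates, because HMMER2 may report more negatives and so pass more despite a lower percentage.
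8. Recalibrate after changing versions, libraries, filters or reporting thresholds, since these alter which negatives appear.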